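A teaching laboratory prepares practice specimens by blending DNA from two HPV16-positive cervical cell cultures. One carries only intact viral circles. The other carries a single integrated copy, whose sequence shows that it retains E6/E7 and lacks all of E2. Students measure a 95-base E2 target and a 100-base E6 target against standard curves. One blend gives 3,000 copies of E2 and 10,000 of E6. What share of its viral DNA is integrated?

Use the ordinary calculation: 1 − E2/E6 = 0.70, so about 70% is integrated.

A short target misleads when breaks can fall elsewhere, because an amplicon loses signal only if it is interrupted. Patient specimens, whose breakpoints are unknown, therefore need 1–2 kb amplicons tiled from E1 through L1, each compared with E6/E7. In this blend, however, the only integrant is already known to lack E2. Every circle supplies both targets, and every integrant supplies E6 alone. Wider coverage would uncover no further integration, so the two short assays suffice.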